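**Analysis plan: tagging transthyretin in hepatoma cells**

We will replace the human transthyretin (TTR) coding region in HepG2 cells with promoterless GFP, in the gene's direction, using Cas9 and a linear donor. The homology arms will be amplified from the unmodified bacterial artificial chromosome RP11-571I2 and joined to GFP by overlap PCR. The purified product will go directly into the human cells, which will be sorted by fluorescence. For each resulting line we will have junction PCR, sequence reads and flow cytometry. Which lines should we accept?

We will use a single donor that follows TTR and judge the lines by ordinary knock-in criteria.

Insert direction does affect a related procedure. When the TTR coding region in RP11-571I2 is replaced in E. coli with a temporary rpsL-kanamycin selection cassette, a design facing against the gene yields stable clones and a design facing with it fails. Whatever causes that failure, it concerns obtaining a bacterial intermediate carrying the cassette. Our procedure has neither the cassette nor that intermediate, because the bacterial clone supplies only PCR template. Moreover, GFP depends on the TTR promoter, so reversing it would defeat the measurement.

For each line, we will amplify both junctions with one primer inside GFP and one beyond the homology arm, which distinguishes targeted insertion from donor integrated elsewhere. We will sequence the insert and junctions and compare fluorescence with that of unedited HepG2 cells. Lines with both expected junctions, an intact GFP coding sequence at the TTR start position and fluorescence above background will be accepted and expanded.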